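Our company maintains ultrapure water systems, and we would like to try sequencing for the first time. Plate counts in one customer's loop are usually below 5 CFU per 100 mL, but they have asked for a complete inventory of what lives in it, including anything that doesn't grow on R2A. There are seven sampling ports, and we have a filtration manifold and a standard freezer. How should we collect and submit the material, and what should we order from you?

Order low biomass DNA extraction, 16S amplicon sequencing and 16S qPCR, adding ITS if fungi matter. Shotgun sequencing would probably lack enough DNA.

Disinfect and flush each port, then pass about 10 L through a sterile 0.2 µm membrane, in duplicate, using disposable funnels. Freeze filters in sterile tubes at −20°C and ship on dry ice within two weeks.

Include unused filters and filters handled on site, and request sequenced extraction blanks. Typical ultrapure water bacteria, such as Ralstonia, also contaminate reagents. If the inventory includes archaea or fungi, have the blanks run with those primers too, since both can be contaminants.

Pilot one port first. If its qPCR signal resembles the blanks, filter 100 L or more inline, or swab for biofilm.

Promise the customer a list of organisms detected above background, mostly to genus. No inventory is complete, and DNA also comes from dead cells, so keep plating alongside.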